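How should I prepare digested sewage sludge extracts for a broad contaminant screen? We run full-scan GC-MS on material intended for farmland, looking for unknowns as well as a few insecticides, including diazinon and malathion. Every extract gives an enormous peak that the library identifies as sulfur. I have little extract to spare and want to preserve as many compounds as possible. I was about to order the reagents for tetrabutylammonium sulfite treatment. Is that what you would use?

Get coarse, high-purity copper granules, 10–40 mesh (about 0.4–2 mm), and try those first. The size is the thing to insist on. People avoid copper because EPA Method 3660B warns of damage to diazinon, malathion, ethion and heptachlor, but those heavy losses belong to fine powder. Properly prepared granules should cost you only around a tenth to a fifth of each in solvent.

Sulfite sounds milder, yet granules are at least as gentle overall and less laborious. Typical recoveries are similar, but the worst-recovered compounds tend to fare worse with sulfite. That matters for unknowns, whose losses you cannot correct.

Activate the metal in concentrated hydrochloric acid, then wash it with ultrapure water, methanol and dichloromethane, in that order and three times apiece. Spoon it into the extract about half a teaspoon at a time, stopping when the newest portion keeps its color. Leave it in the refrigerator overnight and top up if more tarnish develops. Don't skip the washes or the chilling, because low surface area is only the likely reason this works.

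To validate it, treat a varied standard mixture in triplicate and keep untreated portions. Add internal standard afterward, then calculate recovery as 100 times the treated analyte-to-standard ratio divided by the untreated ratio. Some compounds may still do badly. If you also try sulfite, compare the 10th percentiles, since medians hide the casualties. Should your two insecticides land far under 80%, check the mesh, acid carryover and amount of copper. Run a treated blank with either cleanup, or you may report stray plasticizers as discoveries.

Support for all this is narrow, covering clean isooctane at about 1 ng/µL. Spike one sludge extract at a realistic level, subtract what was already there and check recovery. Look at m/z 64 and 256 as well, because good recovery doesn't prove sulfur removal.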